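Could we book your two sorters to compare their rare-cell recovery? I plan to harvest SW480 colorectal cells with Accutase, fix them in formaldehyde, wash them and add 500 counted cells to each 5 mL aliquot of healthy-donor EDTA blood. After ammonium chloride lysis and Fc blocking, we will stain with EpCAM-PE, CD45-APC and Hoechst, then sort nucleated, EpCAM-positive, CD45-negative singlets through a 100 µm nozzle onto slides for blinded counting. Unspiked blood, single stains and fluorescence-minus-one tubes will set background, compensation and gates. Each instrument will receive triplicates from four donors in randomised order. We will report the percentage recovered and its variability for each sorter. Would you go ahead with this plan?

Let's follow an SW480 cell from the flask to the slide. It first meets Accutase, which could trim surface proteins, but this is a gentle harvest and EpCAM is abundant on these cells. Formaldehyde then crosslinks its surface, which can dim antibody binding and raise autofluorescence. With a bright PE conjugate we should still have ample separation, and the staining controls would expose a weak signal. Because fixation comes before staining, the fluorophores never encounter the fixative.

Next, our washed cell waits in a stranger's blood and passes through ammonium chloride. A live cell might deteriorate or change its surface during those steps, but this one is fixed and should be much the same whether sorted first or last. The red cells remain unfixed, so they should lyse normally. EDTA discourages clumping, Hoechst enters both fixed tumour cells and live leukocytes, and unspiked blood shows how often donor material falls inside our gate.

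Our cell could stick to a tube or leave with a supernatant, and the spike will not be exactly 500 cells every time. Those effects lower or scatter recovery, but they arise upstream of both instruments, so matched donors and randomised order should keep them from favouring either. The percentages will describe the whole workflow with each sorter, which is a fair basis for comparison.

Finally, a cell roughly 15 µm across should pass comfortably through a 100 µm nozzle. It may be lost to a coincidence abort, a mistimed drop or poor deposition, but those are the differences we want to measure, and counting on slides captures them. Fixation would hide damage to living cells, although we are making no claim about viability.

I am fairly confident that none of these risks would materially distort the comparison. I would go ahead as planned.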